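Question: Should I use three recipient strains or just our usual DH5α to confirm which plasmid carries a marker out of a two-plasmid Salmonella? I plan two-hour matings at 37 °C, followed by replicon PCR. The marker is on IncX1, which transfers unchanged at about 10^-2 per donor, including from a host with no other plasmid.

Best answer: Reading a transfer route from one recipient can mislead when colonies arise only through unusual events. At around 10^-7 or below, fusions and transpositions may account for much of what grows, and strains can differ in which they yield. Why is unclear, and not every lab finds it, so in that range you'd check with several recipients and a second mating from a shared host.

Your plasmid moves intact, unaided, and about a hundred thousand times more often than that. Ordinary transconjugants will swamp any rare rearrangements, and there is no hidden slow step to disentangle. Use DH5α alone, with your normal replicates and parent-only controls, and run the PCR as planned.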